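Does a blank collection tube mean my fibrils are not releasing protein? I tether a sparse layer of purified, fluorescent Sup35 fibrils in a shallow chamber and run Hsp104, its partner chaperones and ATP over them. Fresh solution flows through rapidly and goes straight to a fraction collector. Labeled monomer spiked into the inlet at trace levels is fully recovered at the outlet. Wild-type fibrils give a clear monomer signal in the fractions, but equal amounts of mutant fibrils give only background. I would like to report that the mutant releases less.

The usual approach is to read the appearance of soluble protein as release, and its flaw is that aggregates can capture monomer at the same time. This matters in yeast with a weak prion variant after translation is stopped. Capture pulls the soluble pool down, so even an unchanged signal can hide enhanced disassembly, which has to be judged against the wild-type decline and an Hsp104 inhibition control.

Your chamber does not have that problem. The flow carries released monomer away, and full recovery of the trace spike shows that the fibrils are not taking it back to any measurable extent. There is no standing pool being depleted, so the collected signal can be read directly.

Subtract the background from each fraction, convert fluorescence to protein using a standard for each labeled version, and add up the amounts. Divide by the starting amount of tethered protein and compare independent chambers over the same interval. You can report that the mutant releases less under these conditions, stating that its release was below your detection limit.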